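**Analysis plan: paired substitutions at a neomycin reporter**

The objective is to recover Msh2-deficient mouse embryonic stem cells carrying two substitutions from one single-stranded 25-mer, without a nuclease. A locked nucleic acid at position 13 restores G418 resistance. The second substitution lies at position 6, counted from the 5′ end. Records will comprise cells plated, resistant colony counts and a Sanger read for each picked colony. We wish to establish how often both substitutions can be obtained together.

The primary oligo will have phosphorothioate linkages at 6–7, 7–8 and 8–9, immediately 3′ of the second substitution. An unmodified backbone would mostly lose that base, apparently through endonuclease cleavage between the two changes. Adjacent protection can turn a small minority of double edits into a large majority. We exclude terminal blocks, which offer no rescue, and more central blocks, which leave intervening bonds cleavable. Because rescue is demonstrated only for position 5, an unprotected oligo will run concurrently. We will report each design's double-edit fraction and that fraction multiplied by colonies per cell.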